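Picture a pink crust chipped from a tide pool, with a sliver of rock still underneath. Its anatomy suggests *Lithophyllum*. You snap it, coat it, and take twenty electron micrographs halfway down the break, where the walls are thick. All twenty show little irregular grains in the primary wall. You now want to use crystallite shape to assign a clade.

Who would write down "granular"? Consider where you were looking. All twenty pictures came from the perithallus, which often looks granular even in a *Lithophyllum* that has rhomboidal plates. Moving up to the epithallus only occasionally helps.

So drive the stage down to the cells touching the rock. That is the hypothallus, where the plates are most regular. If your chisel crushed it, find a secondary hypothallus creeping over an old conceptacle.

Focus between adjacent filaments, on the outermost wall layer, beyond the grainy lining and the radial rods. Look for tightly packed rhomboids roughly a third of a micrometer across. Catch them face-on, because from the side they pass for rods. Repeat in several cells and note the tissue.

If you find them along with radial secondary rods, you have support for the Lithophylloideae, and your twenty pictures don't contradict it. Be aware that this advice has a narrow observational basis, and laboratories have had mixed results. Try it on sequenced material from your own shore.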